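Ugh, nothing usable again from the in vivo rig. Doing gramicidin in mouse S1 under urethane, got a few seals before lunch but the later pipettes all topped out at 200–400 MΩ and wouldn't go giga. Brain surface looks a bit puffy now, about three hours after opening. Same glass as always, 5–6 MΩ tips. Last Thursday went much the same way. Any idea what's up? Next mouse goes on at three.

My bet is the swelling. Three hours after opening, puffy cortex often has unhealthy cells and more movement, and seals stall. Next likeliest is gramicidin reaching the tip before you seal, or aggregates in solution that has sat since morning.

If this mouse is still on, try two pipettes with filtered, gramicidin-free internal. If they seal, blame the solution or filling. If they stall too, it's probably the brain, and a fresh craniotomy should restore sealing. If even that fails, check the holder for pressure leaks and pull new pipettes.

For three o'clock, have the rig ready before you open. Keep the craniotomy around 1 mm or less, drill in short bursts with saline cooling, and make only a small slit in the dura. Keep it wet under 1.5 to 2% agarose in ACSF. Hold the mouse at 37 °C, check that its neck isn't kinked and its breathing is easy, and give oxygen. If your protocol allows, dexamethasone at about 2 mg/kg beforehand can help.

Make fresh gramicidin solution just before starting, sonicate it, replace it every two hours, and front-fill tips with plain internal. Drop to 20 to 30 mbar once through the pia, since prolonged high pressure both swells tissue and expels your clean tip fill.

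Give up on any seal that's stuck after two minutes, and after three bad ones running, move to a fresh site.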